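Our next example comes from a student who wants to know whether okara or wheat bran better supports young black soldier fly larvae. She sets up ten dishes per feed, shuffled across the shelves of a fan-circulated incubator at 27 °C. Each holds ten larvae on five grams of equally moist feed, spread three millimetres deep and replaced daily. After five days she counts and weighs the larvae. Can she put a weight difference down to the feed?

Larval weight reflects the temperature inside the food as well as the food itself. In deep, moist, unsterilised batches, one diet can run 20 °C hotter than another and match it again by harvest, so you would need core readings throughout. But look at her quantities. Five grams spread three millimetres deep sheds heat about as fast as microbes and ten larvae can make it. Both feeds will stay near incubator temperature. She can compare mean weights as usual, with dishes as replicates, and attribute a clear difference to the feed.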